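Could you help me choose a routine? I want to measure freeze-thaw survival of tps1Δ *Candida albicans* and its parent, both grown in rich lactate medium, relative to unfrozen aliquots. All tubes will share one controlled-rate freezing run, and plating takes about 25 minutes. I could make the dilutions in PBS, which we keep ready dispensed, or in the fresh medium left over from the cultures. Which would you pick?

Uneven cooling is the usual worry, but your shared controlled run takes care of that.

I would look at what the cells meet after thawing. A supposedly neutral step can provoke a reaction that we then mistake for an inherent weakness. People introducing plasmids into primary vascular cells face this: expression is feeble, probably because the incoming DNA triggers an immune response against it.

For you, the supposedly neutral step is the dilution. If freezing leaves the mutant less able to bear it, you will count those extra deaths as freezing deaths and overstate the need for trehalose.

Of your two options, take the medium. Lactate-grown tps1Δ cells lose viability in PBS within 20 minutes, apparently through hypoosmotic shock, and your unfrozen aliquots correct for that only if they lose the same proportion. Also try 1 M sorbitol, the recommended diluent for this mutant. Hold frozen and unfrozen samples of each strain in all three liquids for 25 minutes, then plate. If sorbitol recovers at least as many as medium, adopt it for every wash and dilution of both strains.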